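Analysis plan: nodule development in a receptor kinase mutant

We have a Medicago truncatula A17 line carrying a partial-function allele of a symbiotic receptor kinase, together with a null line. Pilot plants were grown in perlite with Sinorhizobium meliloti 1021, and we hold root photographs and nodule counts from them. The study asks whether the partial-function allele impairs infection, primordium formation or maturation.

The pilot alone will not determine the stage. Strain 1021 is a suboptimal partner for A17 and can make a weak allele appear to fail early, even with wild type on schedule.

All three genotypes will therefore receive either 1021 or S. medicae WSM419, lacZ-marked and matched for density, on the same day. We will score curling and infection threads on day 3, then count primordia, white nodules and pink nodules on days 4, 10 and 18.

For each count and date, the primary contrast is:

(partial-function mutant − wild type with 1021) − (partial-function mutant − wild type with WSM419).

We will report it with a confidence interval, treating pots as replicates. Defects present with both partners will be attributed to the allele under our conditions. Those that change will be called strain-dependent.

To detect later defects, we will measure acetylene reduction at three weeks, section pink WSM419 nodules at four, and weigh dried shoots at eight. Evidence for this strain effect is limited to one allele, so we assume no particular effect size.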